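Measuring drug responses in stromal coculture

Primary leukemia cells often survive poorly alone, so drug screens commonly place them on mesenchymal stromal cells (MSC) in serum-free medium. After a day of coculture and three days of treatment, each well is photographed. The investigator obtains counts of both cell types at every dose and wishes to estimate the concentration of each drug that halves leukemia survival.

These counts are produced by outlining individual nuclei, which requires cells to remain spread out. Leukemia cells introduced in fresh medium sometimes cause the stroma to detach and gather with them into clumps. MSC counts then drop, leukemia counts scatter, and potency estimates become untrustworthy. Neither healthy stroma-only wells nor a successful pilot excludes this risk.

The routine precaution is to deliver the cells in conditioned medium. Grow separate MSC to about 70% confluence, rinse with PBS, and incubate them in screening medium for three days. Seed the assay plates in fresh screening medium the day before thawing. At thawing, clear the conditioned medium by centrifugation and use it immediately, undiluted, to suspend the leukemia cells. Add this gently to the existing medium as one third of the final volume, for example 2 µL onto 4 µL.

Detachment becomes less frequent, with no evident change in drug response. Cocultures still need inspection, and badly detached screens need repeating. Because the benefit rests on limited evidence, each laboratory should compare several samples in both media.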